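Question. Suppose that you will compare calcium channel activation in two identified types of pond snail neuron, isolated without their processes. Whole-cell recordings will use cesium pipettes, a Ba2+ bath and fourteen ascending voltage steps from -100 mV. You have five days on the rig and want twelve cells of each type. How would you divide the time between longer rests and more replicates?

Model answer. Each curve treats fourteen consecutive readings as though the specimen were the same at the last as at the first. If probing leaves a lasting mark, the error recurs in every replicate, and averaging only makes a wrong value more precise.

There is reason to suspect that here. Ba2+ currents that diminish with successive pulses are uncommon, but have been reported in snail neurons. They would probably bias activation midpoints negative, and unequal decay could pass for a difference between the cell types. Longer rests may not help. In Trichoplax CaV2, such decay continues despite 60 s at -100 mV, yet stops when a 50 ms prepulse to -200 mV immediately precedes each test.

The mechanism is unknown, so that remedy may not transfer, and I would spend the first day checking. In both cell types, I would repeat a +10 mV step at 30 and 60 s intervals, with and without the prepulse, in separate Ba2+ and Ca2+ baths, while monitoring leak. Stable currents need no prepulse, and decay that affects both ions or survives it probably has another cause. If it flattens a Ba2+-specific decline, I would include it in every sweep and spend the remaining days on replicates, at the shortest interval that gives constant responses.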